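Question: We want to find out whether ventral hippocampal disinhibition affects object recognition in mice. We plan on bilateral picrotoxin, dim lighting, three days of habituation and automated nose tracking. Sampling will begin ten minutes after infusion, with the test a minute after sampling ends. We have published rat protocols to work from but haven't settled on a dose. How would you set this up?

Best answer: You'll be inferring memory from voluntary behaviour while the brain is unusually excitable, with only other people's word on what is tolerable. Weakening inhibition can push a circuit towards seizures well before an animal convulses, and a disturbed animal may take in less of what it's meant to remember.

Your tracker would record a mouse that barely studied the samples as having poor novelty preference, and you might overstate its memory loss.

In rats, the published "subconvulsive" ventral dose of 150 ng per side can cause wet dog shakes in most animals, occasional full seizures and reduced sampling. This can happen without aversive stress and at 100 ng, making these effects leading, though unproven, explanations for a deficit. Findings vary between labs, and for mice this is only a suspicion, so test it.

Pilot upwards from a low dose, stepping back if signs appear. Watch each mouse from infusion through testing, for at least 30 minutes, recording shakes, facial twitching, wild running, clonic movements and loss of posture. Compare sample exploration and locomotion with saline. Add counterbalanced muscimol to ask whether the region is needed, since dorsal inactivation can impair rats even at one minute. Then choose a picrotoxin dose that leaves sampling intact without visible signs.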